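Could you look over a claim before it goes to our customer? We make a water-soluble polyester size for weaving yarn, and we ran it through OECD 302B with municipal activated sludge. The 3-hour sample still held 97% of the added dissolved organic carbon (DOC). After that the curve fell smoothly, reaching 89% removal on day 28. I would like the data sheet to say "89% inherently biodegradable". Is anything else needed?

Yes, you need oxygen uptake. The 3-hour sample excludes only rapid sorption of intact polyester. Fragments released later can stick to sludge or glass, producing the same smooth curve even if less than half is oxidized. For now, write "89% DOC removal; biodegradation was not distinguished from sorption and may be substantially lower."

1. Aerate fresh sludge overnight and wash it. Use 100 mg/L solids with 30 mg/L polymer carbon.
2. Prepare replicate sealed bottles with pressure sensors and sodium hydroxide traps, including blanks, reference controls and toxicity controls. Leave headspace oxygen for the polymer's full demand plus 1.3 mg per mg solids.
3. Incubate in darkness at a constant 22–25 °C for 28 days, measuring initial and final DOC in those same bottles.
4. Calculate grams of oxygen as 32ΔPV/(8.314T), using pascals, cubic metres of headspace and kelvin.
5. Calculate biodegradation as 100 × (test uptake − blank uptake)/theoretical oxygen demand.

Base your claim on oxygen. Biomass formation normally leaves it 10–20 points below DOC removal. A much wider gap, with oxygen below 60%, suggests removal without mineralization. State that this modified test is not standardized.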